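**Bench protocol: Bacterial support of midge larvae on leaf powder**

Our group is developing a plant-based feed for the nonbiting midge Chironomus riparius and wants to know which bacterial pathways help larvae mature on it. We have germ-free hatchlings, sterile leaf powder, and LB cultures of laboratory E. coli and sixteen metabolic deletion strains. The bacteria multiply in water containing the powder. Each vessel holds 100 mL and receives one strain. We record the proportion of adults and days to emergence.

1. Plan to screen every mutant from about 10³ CFU/mL. Larvae digest bacteria, so a generous dose such as 10⁸ CFU/mL probably supplements the leaf powder with nutrients made in LB. An important pathway could then appear irrelevant.
2. Try wild type first at 10³, 10⁴, 10⁶ and 10⁸ CFU/mL, with uninoculated controls, and take the lowest dependable dose. The rationale comes from limited mosquito work and needs checking in midges.
3. Wash and dilute cultures in sterile water to limit broth carryover. For the default dose, add 1 mL at 10⁵ CFU/mL to 99 mL, and plate a sample to confirm delivery. Weigh equal feed portions so that nutrition is comparable.
4. Measure CFU in water throughout rearing and in washed larvae, including the last instar. Weak emergence with normal counts suggests missing metabolic support. With low counts, it is ambiguous and needs intermediate doses.
5. Repeat hits at 10⁸ CFU/mL, since recovery is consistent with compensation by bacterial biomass. Never use that dose to select hits, because fully compensated mutants would be lost.
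6. Complement each hit to tie the defect to the deleted gene.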